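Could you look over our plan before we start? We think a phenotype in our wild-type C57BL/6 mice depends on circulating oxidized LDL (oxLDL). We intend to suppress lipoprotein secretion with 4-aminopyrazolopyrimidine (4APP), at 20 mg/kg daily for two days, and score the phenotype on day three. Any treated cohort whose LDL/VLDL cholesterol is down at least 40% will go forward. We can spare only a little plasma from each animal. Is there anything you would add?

The most important change is to your entry criterion. A cohort could pass it with essentially all its oxLDL intact. Taking vehicle as 1, total oxLDL is approximately LDL concentration times oxidation per unit of LDL. On your schedule, expect about half the LDL, oxidized nearly twice as heavily, for a product near 1. A persistent phenotype could then lead you to discard a correct hypothesis.

Begin with a small preliminary cohort, drawing blood straight into EDTA plus antioxidants. Retain the cholesterol assay to show that dosing worked.

Dot blots will suit your small samples. Load the same volume from every mouse, include native and oxidized LDL as standards, and detect apolipoprotein B (apoB) alongside oxidized phospholipids, using antibody E06 for the latter.

Advance only when oxLDL per mL of plasma drops by more than assay error and variation among vehicle mice can explain. Present E06/apoB as a separate result, since it tells you how oxidized the average particle is.

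Back up the blots with LDL isolated by gel filtration, pooling within groups as needed. Equalize protein, quantify lipid hydroperoxides or 8-isoprostane, and calculate the product above.

Be ready to restrict oxidation as well. Animals deficient in the oxidase Nox2 retain a smaller, measurable amount of oxLDL, and 4APP has a better prospect of lowering its activity there. Use four groups so that each genotype has a vehicle comparison, because the deficiency itself may alter your phenotype.

Finally, if the phenotype recedes, give back oxLDL or native LDL at identical apoB concentrations. Specificity requires that oxLDL alone brings it back. Screen all native preparations, since handling and storage oxidize them to varying degrees.

Let your own measurements decide. The offset is unexplained, rests on narrow and partly indirect evidence, and has not been tied to vascular function. Recheck it with prolonged treatment, hyperlipidemia, or agents that hasten LDL removal.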